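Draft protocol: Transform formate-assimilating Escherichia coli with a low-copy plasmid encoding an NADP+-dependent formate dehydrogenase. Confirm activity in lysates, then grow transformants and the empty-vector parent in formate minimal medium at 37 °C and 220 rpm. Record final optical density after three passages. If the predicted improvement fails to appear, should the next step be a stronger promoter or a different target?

Comments: Both options assume that an unchanged outcome means too little useful effect. Yet a modification can work as intended and spend the whole gain on a side effect. Turning it up may then increase both, while moving on forfeits the gain.

In these aerated cultures, formate can interfere with respiration, and additional NADPH might increase reactive oxygen species (ROS). Growth would then understate the plasmid's value. Such masking has support in one yeast lineage, while other labs report conflicting effects on ROS, so in E. coli it is a cheap hypothesis to check.

Before taking either option, test whether the NADPH enzyme is obscuring its benefit through oxidative injury:

1. Grow at least three independent clones of each strain with 10 mg/L butylated hydroxytoluene or matched solvent. Reduce the dose if the parent suffers.
2. Require a larger proportional gain in the engineered strain, and a final density above that of the treated parent.
3. Stain with 20 µM dichlorofluorescin diacetate for 30 minutes, read at 485/535 nm, and normalize to density. Masking predicts a higher signal with the construct, reversed by protection. A persistently high signal leaves the question open.
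4. If growth is rescued, confirm with a different form of protection, then keep the plasmid and try adding superoxide dismutase or glutathione reductase.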